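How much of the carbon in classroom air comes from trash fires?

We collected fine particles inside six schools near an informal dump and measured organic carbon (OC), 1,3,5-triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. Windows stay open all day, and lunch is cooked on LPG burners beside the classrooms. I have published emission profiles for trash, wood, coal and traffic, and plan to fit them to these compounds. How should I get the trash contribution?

Most people would fit those four profiles and trust triphenylbenzene (TPB) to fix the trash contribution. But TPB is only one uncertainty-weighted constraint in a chemical mass balance. Your lunch burners may emit little OC yet plenty of PAHs, and the model can explain those PAHs by adding trash smoke.

Put LPG in the base run, using a natural gas profile if necessary, even though it has no unique tracer. Leaving out gas worth a percent or two of OC can raise the trash estimate by roughly half and shrink unapportioned OC, with almost no change in R² or χ².

Next, calculate each source's share of each marker: its marker-to-OC ratio times its fitted OC, divided by the measured concentration. Look especially at benzo[ghi]perylene. Rerun with only LPG removed and compare all sources. Overpredicted TPB suggests that trash is absorbing another source.

Finally, swap trash and wood profiles one at a time, and report the range around your base result. Evidence for the effect's size is limited and comes from outdoor air, so rely on your own rerun.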